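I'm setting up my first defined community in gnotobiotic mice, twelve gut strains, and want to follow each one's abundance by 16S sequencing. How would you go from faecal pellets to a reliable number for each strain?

I'd count reads against your twelve known sequences, correct for 16S copy number and scale by total load to get genome equivalents per gram.

1. Before colonising, compare every 16S copy in each genome and confirm that your region separates all twelve. Use V4 if it does, or otherwise a longer region.
2. Collect one or two fresh pellets per mouse at a consistent time, weigh them and freeze at minus 80 °C.
3. Extract with bead beating so Gram-positives lyse. Include blanks, germ-free pellets and a mock of your strains mixed at known cell counts.
4. Amplify for about 25 cycles and aim for 20,000 to 50,000 reads per sample.
5. Denoise with DADA2, match ASVs to your references and sum each strain's variants. Investigate abundant unmatched sequences as possible contamination.
6. Measure total 16S copies per gram by qPCR, multiply by each strain's read fraction and divide by its copy number. Use the mock to assess remaining bias.

If extraction yield varies, spike a known number of foreign cells into each pellet and scale to those instead. Use strain-specific qPCR for members that share a sequence or fall below about 0.1%, since missing reads don't prove failed colonisation. Spread each group across several cages, because cagemates share microbes and aren't independent replicates.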